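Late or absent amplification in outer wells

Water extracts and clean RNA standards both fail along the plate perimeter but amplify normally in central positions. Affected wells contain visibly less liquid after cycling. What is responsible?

Evaporation through a poor seal at the plate edges is almost certainly responsible. Water loss concentrates the reagents until the reaction falters, which explains why clean standards fail too.

Use optical film matched to the plate, keep the rim dry, and press firmly with an applicator, especially along the edges and corners. Spin down before cycling. Check that the plate fits the block, any required compression pad is present, and the lid reaches its set temperature, usually about 105°C.

Confirm the fix by running one standard in edge and central wells. If losses persist, try fresh plates with optical caps or heat sealing. If those fail too, have the lid's heating and pressure serviced, and use only inner wells meanwhile. Repeat the affected samples, and wipe down the instrument, since amplicon may have escaped.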